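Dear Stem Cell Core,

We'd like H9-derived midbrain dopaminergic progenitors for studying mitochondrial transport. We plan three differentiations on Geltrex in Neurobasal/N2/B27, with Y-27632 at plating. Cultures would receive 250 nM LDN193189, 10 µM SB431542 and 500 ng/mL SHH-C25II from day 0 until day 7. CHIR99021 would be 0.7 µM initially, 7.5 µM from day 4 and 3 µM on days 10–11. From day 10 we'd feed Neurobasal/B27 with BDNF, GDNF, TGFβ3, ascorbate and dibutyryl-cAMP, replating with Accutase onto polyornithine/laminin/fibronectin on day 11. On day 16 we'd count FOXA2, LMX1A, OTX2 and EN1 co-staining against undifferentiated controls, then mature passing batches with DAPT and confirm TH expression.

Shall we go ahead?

The jump to 7.5 µM CHIR99021 catches my eye first, because strong WNT activation can push neural cells towards hindbrain. Timing matters, however. These cultures spend their first four days at 0.7 µM under dual SMAD inhibition, and a later boost should reinforce EN1 and midbrain identity with much less caudalisation than a high starting dose. Early, strong SHH supports floor-plate specification. I do not see a need for added FGF8, since the boost serves to sustain EN1.

Next I ask whether the wrong cells could pass the day 16 stain. FOXA2 alone would include other floor-plate cells and endoderm. Even FOXA2, LMX1A and OTX2 together could mark neighbouring diencephalic progenitors destined for subthalamic fates. Those should lack EN1, however, while anterior hindbrain cells expressing EN1 should lack OTX2. Counting co-staining therefore separates the target from the likeliest alternatives on either side. Undifferentiated H9 cells can express some OTX2, but should not show the combination, so they remain a reasonable negative control.

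TH alone would also be ambiguous, because noradrenergic and hypothalamic neurons can express it. Here it is checked only in batches already showing ventral midbrain identity, which makes it sensible confirmation. DAPT comes after patterning, when cell-cycle exit is wanted, and the trophic factors and replating substrate suit these cells. Y-27632 affects the cytoskeleton, but exposure at plating should be long past by the time you measure mitochondrial transport in neurons. Some variation in yield is likely, and staining each of the three differentiations should catch a poor batch before maturation.

Yes, I would go ahead as planned. I am fairly confident that the risk of producing the wrong regional cell type without noticing is low, because the schedule is coherent and your marker combination would expose the most plausible failures.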